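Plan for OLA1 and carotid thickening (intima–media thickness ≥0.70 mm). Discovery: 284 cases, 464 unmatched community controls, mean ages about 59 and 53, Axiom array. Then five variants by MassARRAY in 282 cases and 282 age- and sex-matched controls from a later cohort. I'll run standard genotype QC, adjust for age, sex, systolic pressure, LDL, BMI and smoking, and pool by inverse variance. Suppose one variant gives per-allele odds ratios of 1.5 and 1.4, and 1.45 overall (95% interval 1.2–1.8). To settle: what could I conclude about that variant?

Your studies differ in cohort, matching and platform, so pooling could in principle conceal disagreement. Here, though, the log odds ratios differ by only 0.07, against a rough standard error of 0.2 for that difference. Modest heterogeneity cannot be excluded, but nothing suggests that the average misrepresents either study. The discovery age gap is also unlikely to explain the result, because you adjust for age and get nearly the same effect in matched samples.

Selecting variants in discovery can inflate their effects, which makes 1.4 the less biased estimate. Your pooled interval implies roughly p = 0.0003, which survives correction for five variants, although the relevant number includes all those screened, and it falls short of genome-wide significance. The second study alone is probably nominally significant.

You can conclude that the variant shows a consistent association with carotid thickening in both samples, with about 45% higher adjusted odds per allele (95% interval roughly 20–80%), and pooling is reasonable. Report both estimates alongside the combined one as a candidate-gene association with independent support. It does not establish that this variant, or OLA1 itself, is causal, since it may tag a nearby variant.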